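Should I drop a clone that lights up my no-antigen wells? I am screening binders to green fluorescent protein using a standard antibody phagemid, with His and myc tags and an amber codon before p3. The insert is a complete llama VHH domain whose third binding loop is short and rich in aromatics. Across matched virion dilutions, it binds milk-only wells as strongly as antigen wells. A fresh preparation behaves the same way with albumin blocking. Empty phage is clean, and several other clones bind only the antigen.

Yes, drop it and continue with your selective clones.

There is a setting in which I would hold off. When a short hydrophobic peptide is the entire insert in an antibody phagemid, the peptide and the long tagged linker can together produce binding to blocked wells. Clean empty phage does not rule that out, so one retests the peptide on about three alanines before judging it.

Your insert, though, is a complete VHH. Its aromatic loop belongs to a folded antibody domain, which is just what the vector was built to display. You have no short free peptide attached to the linker, and a minimal spacer may not even suit a folded domain. I see no reason to rebuild the vector.

Read the ELISA in the normal way. This clone shows no preference for antigen over a dilution series, and that holds with a new preparation and a second blocker. Sequence the clones that bind only antigen, express the distinct ones as soluble VHHs, and confirm their binding against your target and an unrelated protein.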